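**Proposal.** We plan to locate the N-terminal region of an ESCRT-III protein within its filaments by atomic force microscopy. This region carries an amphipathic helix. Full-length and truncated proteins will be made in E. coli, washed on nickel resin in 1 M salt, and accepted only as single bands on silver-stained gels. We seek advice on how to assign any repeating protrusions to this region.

**Review.** Most readers would worry about contaminating proteins, but the silver-stain criterion makes those an unlikely source of abundant protrusions.

My concern is that a surface contour is being asked to reveal what an object is. Whenever geometry alone defines a structure, trapped material can be scored as part of it. Software that sizes pores in gels, for example, treats stray droplets inside a pore as walls, and reports pores that are too small.

Here the stray material could be host lipid held by the helix. It would repeat wherever the helix repeats, and vanish with the truncation, so you would credit the region with bulk that it doesn't have. For your protein this is only a suspicion. However, recombinant septins apparently retain E. coli lipid through detergent lysis, high salt and two affinity columns, in periodic clusters that resemble domains.

Since truncation cannot separate a domain from what it carries, base the assignment on chemistry. Extract both constructs and a buffer blank with chloroform and methanol, and look for bacterial phospholipids by thin-layer chromatography or mass spectrometry. Establish recovery with a lipid spike, and the detection limit with standards. Compare protrusion volumes with about 1.2 nm³ per kDa of the region, allowing for tip broadening. Favor protein if the assays are negative and the protrusions hold a fixed volume of that size.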